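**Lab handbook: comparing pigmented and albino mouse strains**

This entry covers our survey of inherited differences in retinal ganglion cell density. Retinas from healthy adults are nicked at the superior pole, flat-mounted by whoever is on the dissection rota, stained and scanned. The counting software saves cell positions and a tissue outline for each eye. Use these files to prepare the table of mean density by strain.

1. **Inspect the margins.** Dissectors remove differing amounts of the outer retina, where ganglion cells are scarce. This raises cells per mounted area and lowers totals, which can mimic a strain difference. Small mounts with intact margins may instead reflect eye size or shrinkage.
2. **Record each pixel's distance from the optic disc and angle from the nick, using one scale.** This makes positions comparable.
3. **Close the relief cuts digitally.** Sort thin concentric rings by angle, drop the cut gaps and lay each ring out as a centered row with its counts. Leave holes and folds as missing data. Open cuts would waste overlap.
4. **Overlay every strain's masks at the disc and keep only their intersection.** This is the essential step, because it makes all mice contribute matching territory. If nicks are unreadable, use the largest disc-centered radius preserved in all mounts.
5. **Divide the cells in that territory by its area.** Enter one value per mouse, since fellow eyes are not independent.
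6. **Tabulate whole-mount density too.** The typical bias is uncertain, but a strain gap that narrows after restriction suggests uneven coverage. The restricted figure cannot describe the discarded periphery.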